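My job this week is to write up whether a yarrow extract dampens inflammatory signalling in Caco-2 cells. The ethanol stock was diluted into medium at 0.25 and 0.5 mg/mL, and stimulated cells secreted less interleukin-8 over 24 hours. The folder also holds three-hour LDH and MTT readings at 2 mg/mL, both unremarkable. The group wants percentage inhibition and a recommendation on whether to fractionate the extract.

A folder like this arises when someone checks tolerance once, at the top dose, and then works lower down. But concentrated ethanolic extracts may shed harmful constituents as precipitate, leaving the worst membrane damage at intermediate doses. Less interleukin-8 could then just mean injured cells. Early MTT can miss such injury, and a full day can push its onset severalfold lower.

My recommendation must wait for LDH at 0.25 and 0.5 mg/mL after 24 hours. I will embed both in a twofold series from about 0.03 to 2 mg/mL at fixed ethanol, then plot 100 × (treated − vehicle) / (lysis − vehicle). The first dose over 10% is out, along with everything above it, even if the curve comes back down.

This pattern is not established for extracts generally, so I will check ours for precipitation by comparing cell-free absorbance before and after a short spin, and for LDH suppression by mixing it with lysate. I will report inhibition only at accepted doses, repeating the cytokine work lower if necessary, with LDH measured in those same wells.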